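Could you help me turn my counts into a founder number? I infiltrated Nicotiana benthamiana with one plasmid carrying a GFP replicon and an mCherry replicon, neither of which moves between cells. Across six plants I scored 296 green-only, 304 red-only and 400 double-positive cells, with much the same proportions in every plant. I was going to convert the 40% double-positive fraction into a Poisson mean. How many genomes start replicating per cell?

Go ahead with that conversion. It assumes that each colour supplies half the founders, and it runs low when one colour founds less often, which can happen even on a shared plasmid. That would show up as lopsided single-colour classes. Yours are 296 and 304, and the balance holds from plant to plant, so equal shares describe your data well.

With f as the fraction of fluorescent cells showing both colours, λ = 4 artanh(f) = 4 artanh(0.40), or about 1.7 founders per cell. That mean includes cells in which nothing started. The mean per fluorescent cell is λ/(1 − exp(−λ)), or about 2.1.

For an interval, resample your six plants with replacement and recalculate λ each time. Keep each plant's cells together, since they share growth and infiltration conditions.

Report both means and a green share of about one half. State that they assume independent, Poisson-distributed founders and cover only lineages that became visible. They are averages, so some cells will have had more founders.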